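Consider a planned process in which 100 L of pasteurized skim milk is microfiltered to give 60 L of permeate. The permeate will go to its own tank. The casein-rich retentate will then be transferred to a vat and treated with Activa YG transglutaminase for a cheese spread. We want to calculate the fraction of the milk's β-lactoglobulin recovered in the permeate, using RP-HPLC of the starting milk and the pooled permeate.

The calculation depends on peak area following concentration. For a linear calibration, A = kC + b, where k is the slope and b is the intercept. A sample diluted by a factor D therefore has an original concentration of D × (A − b)/k.

This relationship becomes unreliable for whey proteins in pasteurized skim milk treated with Activa YG, where peaks can grow despite fading monomer bands. Such samples call for a non-reducing gel against an equally heated enzyme-free control. Here, however, the enzyme enters only the retentate, after separation. Neither liquid being analysed ever contacts the preparation, so the ordinary calibration applies to both.

Mass is concentration multiplied by volume, which gives:

Recovery = (permeate concentration × 60 L)/(milk concentration × 100 L).

Run β-lactoglobulin standards to obtain k and b, and convert both sample areas to concentrations in the same units. Multiply the permeate-to-milk concentration ratio by 0.60, and report that as the fraction recovered.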